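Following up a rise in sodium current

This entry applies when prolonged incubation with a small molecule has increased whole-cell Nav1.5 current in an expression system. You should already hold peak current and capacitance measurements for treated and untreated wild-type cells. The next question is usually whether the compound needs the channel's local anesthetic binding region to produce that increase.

1. Confirm that wild type responds reproducibly, because a mutant's failure to respond means nothing otherwise.
2. **Start with Y1767A, and never rely on F1760A alone.** The residue governing acute block need not govern a chaperone-like effect. Mexiletine enhances F1760A but not Y1767A, so the customary mutant can falsely exclude the region.
3. For unfamiliar compounds, compare side-chain orientations and local model quality across structures before cloning. Consider fenestrations and neutral drug forms, since contacts can vary with conformation and drug.
4. Share each transfection between compound and vehicle to control for expression. Wash out after 24 hours so that block does not hide enhancement.
5. Hold near −140 mV and check availability, since mutations can shift gating. Keep external sodium around 15 mM for voltage control.
6. Compute treated density divided by vehicle density for each construct. Test the construct-by-treatment interaction with cells nested within transfections, because separate significance tests do not compare responses.
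7. Treat lost enhancement as support rather than proof. The evidence covers few drugs, and folding changes could mimic lost binding, so check surface expression separately.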